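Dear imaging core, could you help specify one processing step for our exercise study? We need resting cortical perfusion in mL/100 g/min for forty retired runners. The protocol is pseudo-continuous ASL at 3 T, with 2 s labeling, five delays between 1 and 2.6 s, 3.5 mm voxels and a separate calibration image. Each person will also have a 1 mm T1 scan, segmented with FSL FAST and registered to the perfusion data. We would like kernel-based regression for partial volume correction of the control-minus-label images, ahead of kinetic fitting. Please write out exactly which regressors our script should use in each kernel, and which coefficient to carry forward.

Kernel regression treats each voxel's signal as a sum of tissue fractions multiplied by locally constant tissue signals. The usual model for difference images includes only gray and white matter, on the assumption that CSF contributes nothing after subtraction. The choice of regressors depends on whether that holds here.

Static CSF signal does cancel, but labeled water can cross from blood into CSF, including around the cortex. Once there, it decays with a T1 of roughly four seconds, much more slowly than in tissue. With 2 s labeling and delays reaching 2.6 s, a small CSF contribution is plausible, and its share should grow at later delays. Retired runners are probably older, with variably widened sulci, so many 3.5 mm cortical voxels will contain substantial CSF. A two-tissue model would assign much of that signal to gray matter, potentially inflating perfusion most in those with the most atrophy.

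The cost of a third regressor is extra noise, especially in kernels containing little CSF. However, cortical kernels generally offer varied tissue mixtures, and forty participants with regional averaging should tolerate that cost. Arterial transit differences are largely handled by the multiple delays, while the 1 mm segmentation is adequate provided its fractions are averaged into the ASL grid.

The recommended model, fitted separately at each delay, is therefore ΔM = bGM × pGM + bWM × pWM + bCSF × pCSF, using the three FAST fractions as regressors in, for example, a 5 × 5 × 1 kernel. Include no intercept, since the fractions sum to one. The size of the CSF bias is uncertain and may be modest, but estimating it is safer than fixing it at zero. Drop a tissue column only where that tissue is essentially absent, and apply the same regression to the calibration image to obtain gray matter M0. Carry bGM forward to kinetic fitting, without multiplying it by pGM.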